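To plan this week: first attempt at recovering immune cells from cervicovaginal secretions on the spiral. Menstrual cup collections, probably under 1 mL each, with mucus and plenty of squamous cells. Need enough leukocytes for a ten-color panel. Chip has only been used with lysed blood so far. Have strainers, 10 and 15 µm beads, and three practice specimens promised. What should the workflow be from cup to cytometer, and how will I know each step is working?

I'd loosen the mucus, strain, wash, run the spiral, then concentrate and stain, keeping an unsorted portion to see whether the chip helps. First run your beads, starting at the lysed blood setting, to map the outlets. The 10 µm beads roughly represent leukocytes, though lymphocytes are smaller, and squamous cells are far larger than 15 µm. Check the channel height, since they can be 50 µm across and clog it.

Keep specimens cold and start within about two hours. Spin the cup in a 50 mL tube at 400 g for 10 minutes, then gently resuspend in 10 mL PBS with 0.5% BSA and 2 mM EDTA. If it stays stringy, try 1 mM DTT for 15 minutes at room temperature. Strain through 100 then 40 µm, rinsing both, and wash. Dilute to around 200,000 total cells per mL, run on a primed chip, and keep every outlet. Pellet, add viability dye and Fc block, stain and fix. Handle unfixed material at BSL-2.

Count live CD45 cells with counting beads before the chip and in each outlet, and check the strainer residue under a microscope for trapped leukocytes. Reasonable starting goals are 70% recovery per step, little viability loss and steady outlet volumes. Aim for 100,000 leukocytes to stain, but expect variable yields dominated by neutrophils, so T cells may be limiting. Include an unstained control because squamous cells autofluoresce strongly.

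Use the first specimen to settle mucus handling, testing DTT on blood cells beforehand to confirm your markers survive. Spike the second with a known number of labeled blood leukocytes to locate losses. Split the third between straining alone and straining plus spiral, with the full panel. If the chip clogs or loses over half the leukocytes, go with straining alone, which is often enough for cytometry.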